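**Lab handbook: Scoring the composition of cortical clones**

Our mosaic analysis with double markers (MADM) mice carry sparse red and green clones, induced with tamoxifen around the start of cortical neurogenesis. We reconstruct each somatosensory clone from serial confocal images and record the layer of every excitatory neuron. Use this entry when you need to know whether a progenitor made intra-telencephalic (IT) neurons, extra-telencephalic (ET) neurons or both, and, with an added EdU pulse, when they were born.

1. **Identify IT neurons by filling the corpus callosum.** Never assign them by absence of subcortical tracer. Small internal capsule or peduncle injections label mainly E13.5-born neurons and miss the E12.5 cohort, which also lacks callosal labeling. A clone's oldest members would become false IT cells, potentially reversing its apparent birth order.

2. **Inject at P5.** Many immature IT neurons have callosal axons that they later lose. Waiting until maturity costs roughly two thirds of layer 6 labeling.

3. **Saturate the tract itself.** Cortical injections reach only some axons. Use 0.5% cholera toxin B with a far-red dye to avoid the clone colors. Start at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Spread about 460 nl per site over depths of 1.05–1.35 mm, no faster than about 9 nl per second.

4. **Pilot the coordinates.** Confirm confinement to the tract after two hours, because spillover could label other pathways.

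5. **Examine the opposite hemisphere at P10.** Expect tracer in most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6. Reject poor fills, which inflate the ET fraction.

6. **Check specificity.** Tracer should largely avoid CTIP2-positive cells. Give some pups a second tracer color subcortically, and expect almost no double labeling.

7. **Score deep-layer excitatory neurons.** Call positive cells IT and negative cells presumptive ET, since completeness is less certain than specificity. Report cells missed by both routes separately and stain for TLE4, which may mark the early cohort.

8. **Calculate IT fractions.** Divide traced excitatory neurons by all excitatory neurons in each clone, then repeat for EdU-positive cells by layer and birth date. Include E14.5 pulses (plug morning is E0.5), because that day supplies about half of layer 6 IT neurons and most in layer 5.

These scores establish neither ET subtype nor adult connectivity. Validate other cortical areas separately.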